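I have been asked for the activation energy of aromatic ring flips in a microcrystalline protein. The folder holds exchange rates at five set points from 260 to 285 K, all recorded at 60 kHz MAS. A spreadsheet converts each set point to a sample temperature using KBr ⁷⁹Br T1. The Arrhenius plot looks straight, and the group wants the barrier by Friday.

My barrier depends on the temperature span. Near ambient, T1 can inflate that by half while tracking the set points, costing me a third of the barrier. It can also sit 10 K from the KBr shift reading. Labs differ here, so I'll test our probe.

At three settings, with matching spinning and gas flows, I'll measure T1, the drift-corrected bromine shift (−0.025 ppm/K, anchored under slow spinning), and sealed neat methanol: T = 409.0 − 36.54Δ − 21.85Δ² kelvin, for peak separation Δ in ppm. I'll refit using methanol if another span agrees within 2 K. If none agree, I'll report the range of barriers.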